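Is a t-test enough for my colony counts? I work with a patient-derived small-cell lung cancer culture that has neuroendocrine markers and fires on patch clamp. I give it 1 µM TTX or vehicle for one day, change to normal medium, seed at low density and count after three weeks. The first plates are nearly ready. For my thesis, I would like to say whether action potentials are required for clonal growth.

A quick test on those counts could give you a significant result and a backwards conclusion. Your cells spend the entire growth period without TTX, and removing it after a day can stimulate them, probably because they compensated for the silence. Extra colonies would then look like evidence that action potentials suppress growth.

Repeat the assay with three arms: vehicle, your present schedule, and 1 µM TTX maintained through every feed until counting. The last arm is the one that tests requirement, so confirm by patch clamp that it stays silent. Run a non-excitable line alongside. If maintained block reduces colonies only in the excitable culture, firing promotes clonal growth, even if your present schedule increases them. Keep colonies as the readout, since short-term viability may not change.

The rebound explanation rests on indirect evidence from mouse cells, so check your own culture. Blot for phospho-CREB before TTX, during exposure and at several times after removal, ideally with calcium imaging. Do not rely on a rest before seeding, because nobody knows how long the rebound lasts.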